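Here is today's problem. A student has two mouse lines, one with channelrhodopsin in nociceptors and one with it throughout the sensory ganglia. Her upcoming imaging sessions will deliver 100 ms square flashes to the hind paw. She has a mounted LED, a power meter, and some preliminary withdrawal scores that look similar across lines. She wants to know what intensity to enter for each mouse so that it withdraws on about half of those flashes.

Notice that the stimulus she is calibrating is itself a 100 ms square flash. She needs a threshold for that exact stimulus, so the ordinary pulse series is the right measurement.

When would two lines like these make us hesitate? Suppose she wanted to conclude that they process sensory input alike. Abrupt light synchronizes afferents and can mask differences that appear when intensity climbs slowly. She would then need ramps too, and would compare both typical latency and scatter within each animal. But her question involves no inference beyond the flash, and a ramp would not supply the setting she needs.

So let us proceed. First, she fixes the LED distance and spot size to match the imaging sessions, with the same surface under the paw. She measures power at paw level and divides by spot area to get irradiance.

Second, she lets the mouse settle and starts dim. With a 5 mm spot, threshold may lie below half a milliwatt per square millimeter.

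Third, she chooses five intensities spanning rare to reliable withdrawal and gives five flashes at each. Two minutes between trials is a reasonable starting interval. She confirms on video that every flash hit the paw, and checks that responsiveness does not drift during the session.

Fourth, she plots the fraction of withdrawals against intensity for each mouse and interpolates the 50% point. Trials without a withdrawal stay in the denominator. If the responses do not bracket one half, she extends the range.

Finally, she checks that opsin-negative mice do not respond to her brightest flash, and tries each estimated setting again in its own animal. Those are the numbers she enters. If they come out similar in the two lines, she can simply use similar settings.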